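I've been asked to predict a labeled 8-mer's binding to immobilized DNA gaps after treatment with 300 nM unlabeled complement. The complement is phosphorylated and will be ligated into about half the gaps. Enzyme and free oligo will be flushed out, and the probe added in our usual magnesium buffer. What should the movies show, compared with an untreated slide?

Two strands want one site, so I wonder about shortened visits. A dissolved rival can hurry an occupant off, probably by invading its loosened contacts. In DNA gaps, 100–600 nM complement can do this without a toehold. Reports are mixed, so with both strands in solution I'd check dwell and total binding against matched and mismatched competitors.

But that requires free competitor while the probe is bound. Mine will have been washed away, and the ligated copies are covalently fixed in their own gaps. They can't interfere at an open one.

Simple blocking applies, then. I expect about half as many active sites and half the total localizations, with unchanged dwell and event frequency at the remaining gaps. I'll use the normal exposure and analysis.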